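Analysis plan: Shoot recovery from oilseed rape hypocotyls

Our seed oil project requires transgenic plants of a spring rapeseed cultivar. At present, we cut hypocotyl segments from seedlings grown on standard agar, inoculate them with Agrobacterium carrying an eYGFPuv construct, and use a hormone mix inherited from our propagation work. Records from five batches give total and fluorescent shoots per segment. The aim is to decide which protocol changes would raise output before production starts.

Assign treatments before sowing, so that one group of donor seedlings germinates on 50 µM tenoxicam and never receives it again. A design that starts at inoculation would miss the likeliest benefit. In Chinese cabbage petioles, this defence-lowering compound adds roughly two fifths to regeneration when supplied at germination, but does not help at later stages. Support is limited to one dose, and responses in Brassica are inconsistent, so rapeseed hypocotyls need their own timing test.

1. Divide sterilised seed among germination-only, co-cultivation-only and induction-only treatments, with matched solvent controls. Allow three replicates of 50 segments each. Include uninoculated segments, because infection itself may be removing much of our yield.
2. In parallel, run an auxin series on inoculated segments at constant cytokinin, starting at our usual level and rising through several steps. Infection can increase the need for NAA, which a propagation recipe would not reflect.
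3. Inoculate all infected groups identically. The petiole settings of an OD600 of 0.2, a dip of about two seconds and three unlit days at 23 °C are provisional, and we will first confirm that they infect hypocotyls.
4. Regenerate on cytokinin, auxin, silver nitrate and an antibiotic to control Agrobacterium, with about ten segments per plate, at 25 °C and 14 hours of illumination. Exclude kanamycin and hygromycin, which hinder shoot formation, and detect positives with a 365 nm lamp.
5. Score at 25–30 days, extending all groups equally if hypocotyls are slower. Divide both total and fluorescent shoots by the segments plated. Report each treatment's difference from its control with a confidence interval based on replicates.
6. Root and genotype fluorescent shoots, treating those from one segment as a possible single event.

We will adopt a timing only if it repeatedly improves regeneration without reducing independent transformants. Failure at the two later stages will not count against the germination treatment.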